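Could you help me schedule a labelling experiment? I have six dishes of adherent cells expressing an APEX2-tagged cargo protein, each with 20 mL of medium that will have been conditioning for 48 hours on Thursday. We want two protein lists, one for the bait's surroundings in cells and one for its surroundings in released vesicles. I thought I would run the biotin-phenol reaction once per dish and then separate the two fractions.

A single reaction could wrongly suggest that your bait has no neighbours in vesicles. Cells label on the dish, but vesicles dispersed in medium can stay undetectable despite carrying the enzyme, even once concentrated.

On Thursday, collect the medium before adding anything, and treat the cells separately. Spin out debris, ultrafilter to a tenth of the volume, and make a polymer-precipitated pellet. Gently overlay it, intact, with biotin-phenol (500 µM, 30 minutes), add peroxide (1 mM, one minute), then quench. The evidence is limited, so verify labelling against a second pellet denied peroxide.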